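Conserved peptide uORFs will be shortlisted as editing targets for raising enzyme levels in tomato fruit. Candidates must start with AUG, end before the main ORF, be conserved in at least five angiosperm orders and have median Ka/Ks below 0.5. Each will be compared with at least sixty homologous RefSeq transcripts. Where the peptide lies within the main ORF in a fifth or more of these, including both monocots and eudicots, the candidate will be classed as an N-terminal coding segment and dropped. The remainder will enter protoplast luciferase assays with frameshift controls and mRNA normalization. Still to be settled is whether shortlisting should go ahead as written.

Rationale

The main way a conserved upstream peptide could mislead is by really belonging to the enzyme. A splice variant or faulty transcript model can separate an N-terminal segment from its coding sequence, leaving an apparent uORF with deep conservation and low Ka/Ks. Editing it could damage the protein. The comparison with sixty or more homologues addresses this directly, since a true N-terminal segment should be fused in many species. But does the converse hold, so that a peptide fused in many species cannot be a regulator? At the proposed threshold, four fifths of transcripts could still carry it as a separate uORF. One gene can make both separate and fused splice variants, and that habit could be shared by distant lineages. Nothing in the plan establishes how known regulators would score.

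Reasoning goes no further than showing that the threshold needs calibration. Where real regulators fall has had to be measured experimentally in plant transcripts: they can appear fused in roughly a quarter of homologues, spread across the angiosperms, as happens with the uORF of S-adenosylmethionine decarboxylase. A cutoff of 0.3 retains the known peptide-dependent plant families, although it has no measured error rate and only that family supports its exact position.

The rule as written therefore risks dropping good editing targets and should be changed. Candidates should be set aside at a fused fraction of 0.3 or more, after a quick run of established regulators through the same search confirms that this keeps them. Those with widespread fusions below the cutoff remain ambiguous and should enter the frameshift assays with the rest.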